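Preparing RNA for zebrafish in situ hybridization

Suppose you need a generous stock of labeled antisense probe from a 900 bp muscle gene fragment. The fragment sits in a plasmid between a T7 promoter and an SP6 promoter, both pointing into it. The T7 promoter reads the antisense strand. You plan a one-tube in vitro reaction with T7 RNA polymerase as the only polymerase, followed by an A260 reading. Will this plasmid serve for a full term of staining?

1. Identify the product you need. Promoter layout matters when two T7 promoters copy opposite strands of one target in the same tube to make double-stranded RNA. In that reaction, for 120–1,500 bp targets, outward-facing promoters with a target copy each give about three to seven times more than an inward-facing pair.
2. Keep this plasmid. T7 polymerase does not use the SP6 promoter, so only one strand is transcribed. There is no opposing polymerase, and no partner strand that has to be matched or paired.
3. Linearize at the end of the insert farthest from the T7 promoter, using an enzyme that leaves a blunt end or a 5′ overhang. This gives a probe of defined length.
4. Transcribe with the usual labeling mix, then remove the template with DNase. Do not add RNase T1, which would digest a single-stranded probe.
5. Purify before reading A260, because free nucleotides also absorb. Use the single-stranded RNA factor of 40 µg/mL per absorbance unit.
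6. Freeze the probe in aliquots to limit thawing, and use it for the term's staining.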